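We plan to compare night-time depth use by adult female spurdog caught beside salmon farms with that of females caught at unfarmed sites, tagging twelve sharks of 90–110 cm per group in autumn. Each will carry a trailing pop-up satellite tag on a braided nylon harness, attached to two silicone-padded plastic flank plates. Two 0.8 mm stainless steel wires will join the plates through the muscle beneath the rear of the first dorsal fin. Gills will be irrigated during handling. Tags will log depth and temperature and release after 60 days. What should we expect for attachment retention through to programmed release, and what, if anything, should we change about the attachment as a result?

The usual ways to lose a trailing tag early are anchor pull-out, hardware failure and tissue breakdown. Pull-out is mainly a weakness of single darts, which have little muscle to grip in a slender shark. Your wires pass right through the body and join opposing plates, so they would have to break or cut a long way through tissue. Having two also limits rotation, while the silicone pads spread the pressure.

The load is modest. Females of 90–110 cm weigh roughly 3–6 kg, and a typical pop-up tag weighs a few tens of grams, is slightly buoyant and should produce only a fraction of a newton of drag at cruising speed. A 0.8 mm stainless wire takes hundreds of newtons to break. Repeated flexing matters more than steady pull, but the flexible harness lets the tag swing without sharply bending the supported wires. Crevice corrosion, pressure necrosis and wire migration are real concerns over many months. Over 60 days, I would expect local abrasion well short of detachment, and fouling should be limited in cooling autumn water.

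The dorsal spine could chafe nylon, but it stands at the front of the fin, and your harness trails from the rear. Snagging on farm nets or moorings could affect one group more, although a short trailing attachment offers little to catch, and nothing you describe suggests that another mount would do better. Gill irrigation reduces the chance of handling deaths ending records early.

On these mechanical grounds, you should expect most tags, quite possibly all, to stay attached until programmed release, though an occasional loss among 24 would be unsurprising. The risk of attachment failure compromising your comparison is low, so go ahead with the attachment unchanged.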